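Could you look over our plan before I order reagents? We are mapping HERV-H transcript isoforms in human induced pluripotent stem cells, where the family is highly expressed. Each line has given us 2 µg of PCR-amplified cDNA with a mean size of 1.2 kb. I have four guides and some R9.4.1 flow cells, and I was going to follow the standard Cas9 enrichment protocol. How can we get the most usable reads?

The 1.2 kb mean size is what catches my eye. Tripling your micrograms and dividing by kilobases gives about 5 pmol of ends, all retaining 3′ hydroxyls after dephosphorylation. They likely attach to adapters without joining the motor-bearing strand, so expect most working pores to register adapter. Short Fragment Buffer won't rescue that.

Your priority is to seal those ends. Give each sample two hours at 37 °C in 50 µL of transferase buffer containing 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂. Heat for 20 minutes at 75 °C and recover it on beads.

Next, dephosphorylate, inactivate the phosphatase, and cut with 10 pmol of Cas9-guide complex. Order a thermolabile protease too, because stripping Cas9 from the cuts should improve yield around fourfold. Allow 10 minutes at 56 °C and then 15 at 70 °C, as your enzyme permits. Finish with tailing, ligation and a 0.4× bead cleanup.

The supporting evidence is limited, so try one line first. If adapter persists during the opening half hour, revisit the sealing reaction.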